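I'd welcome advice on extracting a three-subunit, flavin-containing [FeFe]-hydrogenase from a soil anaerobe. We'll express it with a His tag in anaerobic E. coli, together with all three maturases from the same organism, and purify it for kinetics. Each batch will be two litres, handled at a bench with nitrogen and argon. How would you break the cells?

People will ask whether E. coli can build the active site, and the enzyme's own maturases should allow that, provided you confirm that they are actually expressed.

I'd look at the gap between what your purification selects and what your experiment needs. A tag can outlast an enzyme's function, so damage during extraction may leave a convincing elution peak.

A related four-subunit enzyme purifies after B-PER lysis but is nearly inactive, while sonication in supplemented buffer preserves far more activity. No one knows why, and yours may differ. If it behaves similarly, choosing detergent to keep air out would give you badly underestimated turnover numbers.

Start with sonication in 20 mL of nitrogen-saturated loading buffer containing 1 mM DTT and 2 mM FMN, flushing everything with argon. Those oxygen precautions are adequate for the relative. Use 20% amplitude, alternate 5 seconds on and off, and stay below 10 °C until protein release plateaus. Should you want chemical lysis later, divide one pellet and compare specific activities with matched additives. As this enzyme is new, check that your resin tolerates fresh dithionite, then try buffers with and without it.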